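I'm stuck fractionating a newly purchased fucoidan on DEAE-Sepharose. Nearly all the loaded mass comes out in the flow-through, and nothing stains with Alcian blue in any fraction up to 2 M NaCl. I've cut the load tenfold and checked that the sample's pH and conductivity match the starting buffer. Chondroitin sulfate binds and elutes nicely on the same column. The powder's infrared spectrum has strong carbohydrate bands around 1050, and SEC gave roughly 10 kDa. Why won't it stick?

My best bet is that the powder contains little or no sulfated fucoidan. Chondroitin sulfate shows that the column works, and you've excluded overloading and a buffer mismatch. Properly sulfated fucoidan should bind strongly even at 10 kDa, and your flow-through doesn't stain either. The band at 1050 cm⁻¹ only shows carbohydrate, and SEC says nothing about identity. Even with light scattering, a powder with no detectable fucoidan can give a plausible molecular weight.

The likeliest explanation is a neutral carbohydrate. That could be a glucan, either maltodextrin or dextran supplied as filler or in error, or laminarin from the seaweed. It could also be mannitol, a small sugar alcohol abundant in brown seaweed that also absorbs near 1050. Next comes a fucan that is barely sulfated or was desulfated during processing. None will be fixed by adjusting the gradient.

Look at your infrared spectrum again first. Fucoidan should have a strong, broad sulfate band around 1210 to 1260 cm⁻¹ and a smaller one around 820 to 850. Trust the former more, since some glucans also absorb near 850. Then spot the unfractionated powder at 1 and 10 mg/mL beside chondroitin sulfate and, ideally, a trusted fucoidan, and stain with Alcian blue at pH 1. A missing sulfate band and a blank spot would justify stopping the column work.

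To identify it, hydrolyse 10 mg in 2 M TFA at 120 °C for two hours and have the monosaccharides analysed, alongside elemental sulfur on the powder. Ask for HPAEC-PAD with fucose, glucose, mannitol and uronic acid standards, reported per gram of powder, and include an unhydrolysed aliquot to reveal free sugars and mannitol. Typical fucoidan is rich in fucose, with roughly 5 to 12% sulfur. Mostly glucose, released only by hydrolysis, means a glucan, and digestion with amyloglucosidase or laminarinase will help say which. Fucose with little sulfur means an undersulfated fucan. Mannitol without fucose means there is no fucoidan for dialysis or any column to recover.

If the powder does stain, a small sulfated component may have been too dilute to see or masked by salt, which suppresses Alcian blue staining. Dialyse and concentrate the high-salt fractions, then retest with the dye and phenol-sulfuric acid.

Otherwise, send the supplier your results and ask for a refund or replacement. Buy material with a named species and lot-specific fucose and sulfate figures, and spot-test it before it goes on the column.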